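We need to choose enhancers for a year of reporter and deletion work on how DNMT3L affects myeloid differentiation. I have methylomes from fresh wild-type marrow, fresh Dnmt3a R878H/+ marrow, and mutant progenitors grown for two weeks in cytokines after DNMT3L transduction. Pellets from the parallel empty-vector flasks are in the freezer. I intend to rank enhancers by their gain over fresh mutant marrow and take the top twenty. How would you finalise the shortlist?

Sequence those frozen pellets before choosing anything. Heterozygous R878H progenitors have residual DNMT3A function, and two weeks in cytokines restores part of their missing methylation, most likely by maintaining high DNMT3A expression. Your ranking adds that recovery to DNMT3L's effect, so you could spend the year on enhancers that would have remethylated anyway.

Start with the enhancers that are hypomethylated in fresh mutant relative to fresh wild type. For each, tabulate wild type (W), the empty-vector culture (C) and the DNMT3L culture (T). Test T − C across donors, and rank the convincing enhancers by (T − C)/(W − C). Set aside any where C is already near W, because the ratio becomes unstable.

Imagine an enhancer that starts at 30%, has a wild-type level of 80% and reaches 60% with DNMT3L. You would credit it with 30 points. If its control sits at 55%, DNMT3L added five.

These smaller differences may require more donors, since halving an effect roughly quadruples the number needed. Evidence on how much cells recover unaided is sparse, so use each enhancer's measured control and avoid a blanket correction.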